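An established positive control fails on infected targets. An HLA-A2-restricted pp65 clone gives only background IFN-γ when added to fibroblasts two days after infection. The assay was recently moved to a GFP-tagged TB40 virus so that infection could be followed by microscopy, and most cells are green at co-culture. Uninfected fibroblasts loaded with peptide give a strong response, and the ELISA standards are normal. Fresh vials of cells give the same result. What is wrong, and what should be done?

The likeliest cause is poor pp65 presentation with the new virus. TB40 supplies less pp65 than AD169, probably making HLA class I downregulation more effective, so A2-restricted recognition can be at background by 48 hours. Check exactly which construct it is and what it replaced. TB40-BAC4 derivatives commonly lack US2 to US6, while other GFP versions retain or restore them, but US11 alone may suffice. Peptide on uninfected cells doesn't test that.

The loss varies between setups, so check yours. Stain surface HLA-A2 on green and mock cells, with the old virus alongside, and test peptide-pulsed infected cells. Low A2 supports evasion, although saturating peptide may still rescue recognition. Then try adding the clone at 0, 6 and 24 hours after infection at MOI 3 to 5, when incoming pp65 can be presented before evasion is complete. Vary dose separately, and try higher-avidity T cells if available. For late readouts, use the previous virus, AD169 or a US2 to US11 deletion mutant, or keep TB40 with an HLA-C*07:02-restricted IE-1 clone on matching fibroblasts, since that allotype largely resists evasion. IFN-γ pretreatment strengthens that control but may not rescue pp65 recognition. Wash well and recheck infection.

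If A2 is preserved, stain for pp65, because GFP only shows that the reporter is expressed. Weak staining may reflect the strain, so use a fresh, titred stock if IE-1 staining is also poor. If pp65 is absent, or abundant but still unrecognised, check the construct map and sequence UL83.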